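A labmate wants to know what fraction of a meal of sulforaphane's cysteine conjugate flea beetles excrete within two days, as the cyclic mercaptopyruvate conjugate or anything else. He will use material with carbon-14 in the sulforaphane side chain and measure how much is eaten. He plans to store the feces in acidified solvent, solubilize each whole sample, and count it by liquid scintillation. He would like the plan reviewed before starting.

The plan suits the question. The known difficulty with these metabolites arises when someone isolates the hydroxy form, the cyclic mercaptopyruvate conjugate, and reads it as evidence of transamination. A 4-amino analogue partly converts to it during purification, so the amount recovered need not be the amount the beetle made.

Here the label is in the side chain, which both forms retain, and each sample is counted whole. A molecule contributes the same radioactivity whichever form it is in. Any conversion between them leaves the total unchanged, and he is drawing no conclusion about an enzyme. Searching for the analogue or tracing its nitrogen would not improve his estimate.

He should take the ordinary care that scintillation counting requires, collecting the feces completely, subtracting background, and correcting for quenching and counting efficiency. The excreted fraction is then the fecal radioactivity divided by the ingested radioactivity. He should go ahead as planned and report that figure as the share of ingested label excreted within two days.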